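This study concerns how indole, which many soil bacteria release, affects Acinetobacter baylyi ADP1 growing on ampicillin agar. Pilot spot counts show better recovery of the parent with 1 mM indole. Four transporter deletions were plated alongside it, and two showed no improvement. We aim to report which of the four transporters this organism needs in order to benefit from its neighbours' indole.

Primary comparison. We will classify the two unresponsive deletions from complete indole response curves. A mutation may relocate the protective concentration, so the pilot could overstate dependence. Because that concern comes mainly from qualitative Pseudomonas observations, we assume no direction or size of shift. Deletions reproducibly protected at 1 mM need no titration to exclude a requirement.

Conditions. Ampicillin will be set per strain to give similar, strong inhibition. Plates with and without it will contain 0, 0.1, 0.25, 0.5 or 1 mM indole, be enclosed by concentration and be scored at 24 hours. Persistent negatives will also receive 0.05 mM, 2 mM where tolerated, and flanking ampicillin doses.

Outcome. Plating efficiency is the count with ampicillin divided by the count without it at the same indole level. Protection is its log10 increase over zero indole. Empty spots will be treated as detection limits, and inhibitory indole levels flagged.

Decision rules. Replicated protection at any level excludes a strict requirement. Displaced peaks will suggest altered effective doses, and reduced peaks a contribution. We will report a transporter as required within the tested range only for a flat curve corrected by complementation.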